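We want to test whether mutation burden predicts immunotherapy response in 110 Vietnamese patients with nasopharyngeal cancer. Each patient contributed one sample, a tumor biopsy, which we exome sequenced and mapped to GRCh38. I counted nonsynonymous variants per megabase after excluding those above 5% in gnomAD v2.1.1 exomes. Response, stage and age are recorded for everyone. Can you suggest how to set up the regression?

Rebuild the counts first. An old release can omit even very common inherited alleles, which then inflate burden. Reannotate normalized calls, leaving missing frequencies as unknown. Exclude variants above your cutoff in any ancestry-matched resource, using current gnomAD exomes and genomes, ExAC, 1000 Genomes and a Vietnamese panel. Removals could rise by tens of percent, although this is uncertain across ancestries, so compare both releases on your calls. Then fit a logistic regression of response on burden, stage and age. Treat burden as approximate, since rare inherited variants persist without matched normals.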